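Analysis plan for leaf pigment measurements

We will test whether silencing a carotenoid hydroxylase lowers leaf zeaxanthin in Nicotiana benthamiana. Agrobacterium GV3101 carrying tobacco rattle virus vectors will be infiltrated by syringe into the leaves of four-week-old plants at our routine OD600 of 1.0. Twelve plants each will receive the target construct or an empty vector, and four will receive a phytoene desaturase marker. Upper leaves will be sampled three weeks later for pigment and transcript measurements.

The bacteria enter the leaves of established plants and never touch germinating seeds. A dense suspension reduces silencing when bottle gourd seeds are soaked for a day, where OD600 0.4 works much better than 1.0, but that has no bearing on routine leaf infiltration in this species. We will confirm bleaching in the marker plants and knockdown in the target group, then report the difference in mean zeaxanthin from the empty-vector group with a 95% confidence interval, treating each plant as one replicate. Infiltration will proceed at 1.0 as planned.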